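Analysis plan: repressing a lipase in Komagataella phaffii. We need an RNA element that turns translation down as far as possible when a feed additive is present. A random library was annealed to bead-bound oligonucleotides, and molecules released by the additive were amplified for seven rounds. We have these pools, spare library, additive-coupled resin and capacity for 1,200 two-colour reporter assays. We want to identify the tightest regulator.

Pools from Capture-SELEX favour RNAs whose docking sequence is free to pair. Aptamers that fold it inward wash away, possibly including our tightest regulator. We will therefore also select spare library on the resin for about ten rounds. After assaying roughly 100 clones per pool, and once capture hits repeat, we will devote the remaining assays to late column pools, even if their medians show no response. Individual clones will be ranked by normalised expression without additive divided by that with it. Evidence that columns win is thin, so we will retransform outliers and test their docking.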